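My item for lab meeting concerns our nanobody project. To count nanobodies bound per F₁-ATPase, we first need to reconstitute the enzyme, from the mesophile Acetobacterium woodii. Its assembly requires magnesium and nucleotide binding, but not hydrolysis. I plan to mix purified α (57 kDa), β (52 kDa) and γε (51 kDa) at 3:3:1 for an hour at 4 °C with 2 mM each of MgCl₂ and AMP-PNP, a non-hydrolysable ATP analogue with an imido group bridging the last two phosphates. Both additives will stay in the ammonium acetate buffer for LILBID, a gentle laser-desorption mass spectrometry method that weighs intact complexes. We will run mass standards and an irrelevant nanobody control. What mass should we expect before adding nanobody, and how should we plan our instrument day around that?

Three α, three β and one γε add up to 378 kDa, or about 381 kDa with six magnesium nucleotides. Whether you see that peak depends on whether this mixture assembles.

Losing nucleotide during buffer exchange could break the complex, but you keep both additives present. They may broaden the peaks, though LILBID is fairly salt tolerant and a nanobody adds roughly 15 kDa. Cold is harder to dismiss, since I know some isolated F₁ enzymes are cold-labile. Nucleotide often protects them, however, which brings the question back to your choice of nucleotide.

AMP-PNP is standard for arresting F₁ that is already assembled, where occupying a finished catalytic site is enough. Here it must bind free subunits and help build six interfaces, including three noncatalytic ones that normally hold ATP. The oxygen it replaces accepts hydrogen bonds, whereas the imido group carries a hydrogen and alters the phosphate geometry. From general knowledge of F₁, this region is contacted by the phosphate-binding loop and, at catalytic sites, an arginine from the neighbouring subunit. A modest penalty repeated around the ring could stop assembly, although findings on whether AMP-PNP has this effect vary from lab to lab. Thus, hydrolysis being unnecessary does not establish that AMP-PNP will work.

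I think there is a substantial risk that your mixture gives mainly free subunits at 51 to 57 kDa and αβ pairs near 109 kDa, with little intact enzyme. Neither mass standards nor an irrelevant nanobody would rescue that day.

Does counting nanobodies require blocking hydrolysis at all? Nothing you describe does. ATP would be consumed as enzyme forms, but turnover should be slow at 4 °C, which is a reason to keep your temperature.

I would therefore replace AMP-PNP with 2 mM ATP during assembly and exchange into fresh MgATP-containing ammonium acetate just before measuring. Confirm assembly of a small batch by size exclusion in that buffer before booking. With ATP, I am reasonably confident of a complex near 380 kDa. Open the day with the nanobody-free sample at low laser energy, and start titrating once that peak gives you a measured baseline.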